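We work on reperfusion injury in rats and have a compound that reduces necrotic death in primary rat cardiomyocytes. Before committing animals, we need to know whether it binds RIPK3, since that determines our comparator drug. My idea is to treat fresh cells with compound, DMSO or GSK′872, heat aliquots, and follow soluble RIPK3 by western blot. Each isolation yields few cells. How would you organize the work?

Save the cardiomyocytes and settle this with recombinant rat RIPK3 kinase domain. Your design depends on GSK′872 moving the cellular melting curve. In mouse and human cells its curve lies on top of vehicle, even though it binds and inhibits the purified kinase. That evidence is modest and does not cover rat, but I would not spend scarce cells assuming that rat differs. With three overlapping curves, you could not tell whether your compound had bound.

1. Prepare 25 µl reactions containing SYPRO Orange and about 6–12 µg kinase domain. Include DMSO, 30 µM GSK′872, and a threefold dilution series of your compound starting at 30 µM.

2. Ramp from 25 to 80 °C at 1 °C per minute. Cut each trace after its maximum and fit a Boltzmann sigmoid to obtain the melting temperature, Tm.

3. Verify that GSK′872 shifts the rat protein. Then subtract the DMSO value and fit your series to ΔTm = ΔTmax × C/(K + C), where C is concentration. K is an apparent affinity and may be more than ten times the enzymatic IC50.

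4. Titrate the compound in an ADP-detection assay. Begin with 10 nM RIPK3, 10 µM ATP and four hours, adjusting for your preparation's activity. Use 1 µM GSK′872 for complete inhibition, after checking that it suppresses the rat enzyme.

5. Read the assays together. Stabilization and inhibition support RIPK3 as a target. If your compound gives neither and GSK′872 gives both, it probably does not target the kinase domain. If the reference fails, that assay cannot support a negative.

6. Should you have spare cells, treat them at 20 µM for an hour and heat for three minutes. Borrow the mouse range of 49–57 °C, then recenter on your DMSO curve. Pursue any reproducible shift, but do not let an unchanged curve overrule the purified protein results.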